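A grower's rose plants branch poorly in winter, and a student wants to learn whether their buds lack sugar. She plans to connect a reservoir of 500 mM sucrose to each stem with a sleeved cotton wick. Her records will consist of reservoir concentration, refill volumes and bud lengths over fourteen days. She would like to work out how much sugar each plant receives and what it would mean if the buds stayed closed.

Start with a mass balance: sugar entering the plant equals sugar leaving the reservoir minus sugar retained on the way. Refill records cannot reveal that last term, so it must be kept small.

On a wick it may be large. At 300 mM or more, sugar can crystallize along even protected cotton, presumably because evaporation concentrates it. A closed bud could then mean either that sugar does nothing or that little arrived. Dilution would avoid crystals but abandon the dose in question.

It follows that the plant should touch the solution directly. Reduce the leaf at the bud's node to its two basal leaflets, cut the end of its central stalk (the rachis), and immediately stand it in 1.5 mL of 171 g/L sucrose. Keep it submerged. Since cut surfaces can lose conductance, remove another 0.5 cm after a week and reimmerse. Treat mannitol controls alike.

Uptake is now approximately concentration times volume lost, after subtracting an evaporation blank. Support for this route is limited to one cultivar through day eight, so confirm later delivery with ¹³C-sucrose.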